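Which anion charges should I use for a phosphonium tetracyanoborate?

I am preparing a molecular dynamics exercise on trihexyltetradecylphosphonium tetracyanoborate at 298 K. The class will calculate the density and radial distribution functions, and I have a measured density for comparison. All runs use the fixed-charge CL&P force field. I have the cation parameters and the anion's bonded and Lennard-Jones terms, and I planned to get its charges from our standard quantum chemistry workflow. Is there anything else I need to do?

The standard route is an electrostatic potential fit such as CHELPG, whose weakness is that it pins down buried atoms poorly, including this anion's boron and carbons. That may be why such charges cause trouble in Drude-polarizable CL&Pol, where tetracyanoborate can aggregate and diffusion can drop by something like four to seven times. In that setting you would take atomic dipole moment corrected Hirshfeld (ADCH) charges and restrict Lennard-Jones scaling to cation–anion pairs.

Your runs use fixed charges, though. There are no induced dipoles to bring on that failure, and CHELPG is a reasonable choice for your density and structure exercise. Go ahead as planned.

1. Optimize the anion as a singlet with charge −1, and confirm that it has no imaginary frequencies.
2. Run the CHELPG fit at a level of theory consistent with your other CL&P parameters.
3. Give the four carbons their mean charge and do likewise for the nitrogens. Fix any rounding so that q_B + 4q_C + 4q_N = −1.
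4. Put those numbers in the topology, keeping the normal Lennard-Jones parameters and combining rules. The well-depth scaling used in CL&Pol compensates for explicit induction, so it has no role here.
5. Pack equal numbers of cations and anions into a box, check that it is neutral, and equilibrate at 298 K and 1 bar with long-range electrostatics. These bulky cations relax slowly, so wait until density and energy stop drifting.
6. Collect the production trajectory, estimate the density and its uncertainty from block averages, and compare with your measurement. Calculate the radial distribution functions and check that the two halves of the run agree.

If a student also calculates diffusion, explain that nonpolarizable ionic liquid models with full ionic charges commonly run slow. That alone would not indicate a bad fit or give you a reason to change charge schemes.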